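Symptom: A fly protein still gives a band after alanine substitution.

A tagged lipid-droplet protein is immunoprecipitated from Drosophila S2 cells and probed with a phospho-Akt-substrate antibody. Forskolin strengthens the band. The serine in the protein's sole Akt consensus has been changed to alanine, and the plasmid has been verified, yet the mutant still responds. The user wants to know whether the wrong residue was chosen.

Likely cause: Other phosphosites contribute. This antibody can bind PKA-type sites lacking the arginine five residues upstream, so the chosen serine may still be phosphorylated in wild type.

Remedy: Map forskolin-responsive sites by mass spectrometry. Mutate those with upstream basic residues singly and together. Blot with and without forskolin, normalize to recovered protein, and combine substitutions until induction reaches background. Check that the final mutant still functions.

Evidence for this behaviour is limited, so verify the original serine with a site-specific antibody validated against its mutant.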